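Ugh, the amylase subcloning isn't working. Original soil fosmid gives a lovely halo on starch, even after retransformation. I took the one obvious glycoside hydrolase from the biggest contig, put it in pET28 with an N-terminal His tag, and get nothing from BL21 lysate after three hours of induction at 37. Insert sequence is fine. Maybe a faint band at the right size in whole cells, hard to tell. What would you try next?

My best bet is that the protein is insoluble, which is common at 37°C. Try inducing at an OD600 of about 0.6 with 0.1 mM IPTG, overnight at 16 to 18°C, and confirm that the strain is BL21(DE3), since plain BL21 won't express from pET28. Run total, soluble and pellet fractions on an anti-His blot. Spot those fractions and the medium on starch agar, with fosmid lysate and empty vector as controls, incubate overnight, and stain with iodine. Use the pH and temperature that gave your halo, with 1 to 5 mM calcium and no EDTA, as many amylases need calcium.

Check the sequence with SignalP today, too. Many amylases are secreted, and a signal peptide stuck behind an N-terminal tag can spoil both export and folding. If there is one, clone the mature protein with a C-terminal His tag, or use pET22b with its pelB leader if it may need disulfides.

The other real possibility is that you have the wrong gene. Run all the contigs through dbCAN, including the small ones. GH13 is the likeliest family, with GH57 and GH15 also plausible, whereas a family unrelated to starch would make me switch candidates now.

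The blot should tell you where to go. Protein that stays in the pellet calls for an MBP fusion, while little or no protein suggests trying Rosetta 2(DE3) for rare codons. Soluble but inactive protein points to the tag, a misassigned start codon or the wrong gene.

If that round fails, let the halo find the gene. Shear or partially digest the fosmid, clone 3 to 6 kb pieces into pUC19, screen a few hundred colonies on starch, and sequence the positives. Transposon mutagenesis of the fosmid also works, and is better if several genes are needed.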